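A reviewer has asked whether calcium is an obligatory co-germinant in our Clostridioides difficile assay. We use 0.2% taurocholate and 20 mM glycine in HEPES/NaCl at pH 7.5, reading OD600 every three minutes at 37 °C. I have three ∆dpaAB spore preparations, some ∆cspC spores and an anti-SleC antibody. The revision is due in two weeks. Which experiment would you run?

The choice that decides your answer is the minus-calcium well. Use your everyday buffer with no calcium added and no EGTA or Chelex treatment. Germination apparently requires a low-micromolar trace, well below co-germinant concentrations, and removing it would make the signal seem obligatory.

Raise glycine to 50 mM, since ∆dpaAB spores may not respond at 20 mM. Run each preparation with and without 5 mM CaCl2, alongside ∆cspC for settling and 1% taurocholate with 10 mM glycine as a stronger stimulus. Expect only a 10–15% drop in an hour without supplementation, and blot for pro-SleC cleavage. A confirmed response shows that the signal is not obligatory.

Then give the reviewer a separate depletion experiment. Cover 0–50 µM EGTA, including 2, 4, 5, 6, 8 and 10 µM. Using the first dose that largely prevents germination, compare buffer, EGTA, equimolar CaCl2, and the pair together. If calcium at least partly reverses inhibition but does nothing alone, report evidence for an additional trace requirement. Avoid "calcium-independent," and acknowledge that the target is unknown and EGTA chelates other metals.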